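How much is left when something is switched off? Today's reading says that T7 promoters in bacteria still express under saturating repressor. The leak rises with promoter strength and polymerase supply, so models with one fixed background exaggerate repression most when the system is pushed hardest.

Then there is colicin N, an antibacterial protein that needs a surface sugar to release potassium from E. coli. Blocking the sugar's attachment abolishes release, while blocking its supply barely changes it, possibly because a few surviving receptors suffice. Both cases warn me that a partial block can pass for a complete one.

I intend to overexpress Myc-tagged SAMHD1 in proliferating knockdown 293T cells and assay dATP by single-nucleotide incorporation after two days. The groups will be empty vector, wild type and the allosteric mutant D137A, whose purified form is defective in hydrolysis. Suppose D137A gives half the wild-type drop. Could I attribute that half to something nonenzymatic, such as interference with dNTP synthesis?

I'd be assuming a complete block under just the conditions that magnify an incomplete one. Heavy expression corresponds to the strong polymerase drive, and impaired activation to the interrupted sugar supply. Ordinary hydrolysis could then masquerade as a new function. Deleting the protein wouldn't settle it, because I'd lose any nonenzymatic function too.

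Regulatory mutants can deplete dNTPs in cells despite looking inactive when purified, and an intermediate bar is what D137A can give. Nobody has established why, and labs don't all agree, so I must test it here. I'll include the catalytic mutant D207N, equally expressed, as the null in each independent transfection. If it sits with empty vector while D137A sits lower, I'll take residual hydrolysis as the likely explanation and confirm the ranking by LC-MS/MS.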